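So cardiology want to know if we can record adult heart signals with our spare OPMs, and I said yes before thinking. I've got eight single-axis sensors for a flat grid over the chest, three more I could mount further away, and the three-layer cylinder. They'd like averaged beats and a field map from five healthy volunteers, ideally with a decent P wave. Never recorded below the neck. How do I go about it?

This is very doable, since the QRS is tens of picotesla and the P wave a few. First check that an adult fits with their chest well inside the cylinder, and that the sensors stay in range there.

Mount the eight in a rigid two-by-four grid at 4 cm spacing, measuring perpendicular to the chest. Support it independently, 1 to 2 cm above the skin so breathing never nudges it. Four adjoining placements, centred just left of the lower sternum, give a 32-point map. Fix the three references orthogonally, 20 to 30 cm away.

Sort out ethics cover, exclude magnetic implants and remove metal, including bras. Record the empty shield, then five minutes per placement at 1 kHz, with a simultaneous ECG using nonmagnetic electrodes to align the placements. Repeat the first placement at the end to check stability.

Filter from 0.5 to 100 Hz with zero phase, or from 0.05 Hz if ST segments matter, and notch the mains. Take reference regression weights from the empty recording, because the references will also see the heart. Average about 300 normal beats on the R peak, baseline before the P wave, and map P, QRS and T.

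If the P wave is weak, move closer and record for ten minutes. If the ECG adds noise, trigger from one OPM fixed over the chest.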